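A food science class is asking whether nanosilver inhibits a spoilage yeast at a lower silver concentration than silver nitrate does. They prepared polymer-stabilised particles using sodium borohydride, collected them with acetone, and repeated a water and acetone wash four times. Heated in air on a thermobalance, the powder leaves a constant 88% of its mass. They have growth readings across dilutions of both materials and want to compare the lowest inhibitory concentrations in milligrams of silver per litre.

The mass left after heating includes every involatile substance in a powder, whether or not it is silver.

Question 1. Can the class multiply their powder concentrations by 0.88?

Answer. That gives only the most silver that could be present. Borohydride ends up as sodium borate, which is poorly soluble once acetone is added and can return to the pellet at every wash. Heating dehydrates it without removing it. The cultures could have received something like a sixth less silver than calculated, making the particles seem less potent. That size rests on little evidence, so the class must measure its own powder.

Question 2. How can they detect the salt and estimate its effect?

Answer. They should run powder X-ray diffraction with copper radiation over about 5 to 90° 2θ, inspecting the region below silver's first peak near 38° for borate. Rietveld refinement of all crystalline phases gives weight fractions S for silver and T for tincalconite, a borate that keeps 0.69 of its mass on dehydration. The silver fraction is then roughly 0.88 × S / (S + 0.69T). Diffraction leaves out polymer and amorphous borate, and absorption can bias silver's share downward. Weight lost below about 200 °C may hint at hydrate water, but borate can be present without it.

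Question 3. What should the final comparison rest on?

Answer. It should rest on a direct assay. They should dissolve a weighed sample in nitric acid, determine silver by atomic absorption or thiocyanate titration, and multiply the inhibitory powder concentration by the measured fraction. The corresponding factor for silver nitrate is 0.635. An assay near 0.88 supports an all-silver residue, whereas a lower one warrants testing for boron and sodium. To exclude any effect of borate on the yeast, they can dialyse the particles against water, assay again and repeat the growth test.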